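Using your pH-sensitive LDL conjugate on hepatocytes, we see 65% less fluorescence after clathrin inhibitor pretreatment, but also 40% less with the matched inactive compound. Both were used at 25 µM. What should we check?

Much of that drop is probably nonspecific. Relative to the inactive compound, the inhibitor leaves 35/60 of the signal, so about 40% inhibition is your better estimate of the specific effect.

First check for toxicity or a solvent effect, since 25 µM may be too much for these cells. Match DMSO in every well, ideally at 0.1% or less, look for precipitate, and normalize to live cell number. Then titrate both compounds from about 3 to 25 µM with a 15 minute pretreatment, looking for a dose where only the inhibitor works.

Next, both compounds could be raising endosomal pH, which dims the probe even when uptake is normal. At the endpoint, clamp the cells at pH 5 in high potassium buffer with 10 µM each of nigericin and monensin. If the gap closes, acidification was responsible. To check for direct quenching, add each compound to the conjugate in pH 5 buffer without cells.

Include a 20-fold excess of unlabeled LDL to define receptor-specific uptake, and use transferrin with a pH-insensitive label and an acid wash as an independent clathrin readout. If no dose separates the compounds, switch to clathrin heavy chain or AP2 knockdown, particularly if this is Pitstop 2, which also blocks clathrin-independent uptake.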